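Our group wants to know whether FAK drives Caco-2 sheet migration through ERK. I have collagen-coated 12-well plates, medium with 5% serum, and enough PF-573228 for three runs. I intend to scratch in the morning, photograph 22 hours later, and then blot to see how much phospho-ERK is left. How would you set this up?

You could find more phospho-ERK than in your controls. In subconfluent Caco-2 cultures with serum, 10 µM PF-573228 increases it at one and 24 hours, although FAK-pY397 is down at the later time. Labs differ on the direction, so test it in your scratched sheets.

Add wells for a one-hour harvest, matching dose, density and serum, and include vehicle at both harvests. Quantify pY397 and phospho-ERK against their respective totals. Slow closure won't establish ERK suppression. Confirm the drug's action from pY397, then interpret migration using the ERK direction you actually measure.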